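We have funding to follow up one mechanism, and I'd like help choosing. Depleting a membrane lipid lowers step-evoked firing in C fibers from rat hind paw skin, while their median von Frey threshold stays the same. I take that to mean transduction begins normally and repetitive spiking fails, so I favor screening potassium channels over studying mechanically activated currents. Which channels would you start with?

Hold off on choosing channels, since your data have not shown that responses begin normally. A fiber can need half again as much force and still respond to the same filament. Hand application adds noise that further hides differences.

Run a short deciding experiment. With a force-feedback probe on the most responsive spot, increase force smoothly, initially from zero to 100 mN in 10 seconds. Tune this in pilots, then use one speed and tip throughout. Take the force at the first spike as threshold, retaining unresponsive fibers as above range. Estimate the treatment difference with a confidence interval. Test filaments too, since the case for ramps detecting more is still indirect.

Next, record sustained steps and express each force as its excess over that fiber's threshold. If thresholds rise and the firing curves now overlap, prioritize how responses start, including transduction and spike initiation. If the interval rules out an important shift and the slope remains lower, your repetitive-spiking hypothesis becomes a better investment. Both effects may occur, and neither pattern identifies a channel by itself.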